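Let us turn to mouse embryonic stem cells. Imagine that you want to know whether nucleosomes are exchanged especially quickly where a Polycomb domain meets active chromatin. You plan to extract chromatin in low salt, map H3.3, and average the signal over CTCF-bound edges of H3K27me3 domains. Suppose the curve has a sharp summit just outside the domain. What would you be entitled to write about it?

A curve like this arises from H3.3 being deposited, being removed, and then being recovered in your extract. Its height records an amount, and the same amount can result from quick or slow traffic.

Drosophila S2 cells show why that matters. At dCTCF-bound H3K27me3 boundaries and several other boundary classes, average low-salt H3.3 peaks where metabolic labeling of new histones dips. At GAGA factor sites, the two climb together. Whether the mismatch extends to mouse cells isn't established, so you should check your own system.

Label newly made histones in those same stem cells, using CATCH-IT, for example. Sort the edges by the proteins bound within 1 kb, because a pooled curve can conceal opposite behaviors. Then compare average H3.3 with average labeling over each class and its flanks. Display nucleosome density too, since a shortage of nucleosomes could itself reduce labeling. If H3.3 goes up and labeling fails to follow, H3.3 is no guide to turnover in that class.

So write "H3.3 is enriched at these edges," and answer the exchange question from the labeling experiment.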